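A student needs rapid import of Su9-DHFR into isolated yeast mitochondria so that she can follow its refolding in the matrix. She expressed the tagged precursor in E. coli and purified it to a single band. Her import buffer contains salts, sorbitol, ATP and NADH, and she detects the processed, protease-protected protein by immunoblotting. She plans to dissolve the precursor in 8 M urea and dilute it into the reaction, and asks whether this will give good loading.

Start from what produces the band. For a short pulse, roughly,

protected signal ∝ available precursor × delivery rate × probability of translocation × time.

Urea can raise the translocation term by unfolding DHFR. It can also lower the first two terms if the treatment removes factors that keep the precursor soluble and guide it to receptors. The net effect is the product of these changes.

That loss is the likely reason why precipitation and urea can impair Su9 or Oxa1 fusions made in reticulocyte lysate. Their strong presequences are thought to recruit helpers there, so such precursors should be added in untreated lysate.

This student's protein, however, was purified from bacteria and enters a defined buffer. It carries no lysate targeting factors, so there are none to lose, while the benefit of unfolding remains.

She should therefore proceed with urea. She should dilute the stock directly into warm, energised mitochondria, mix immediately, and keep the final urea concentration low. She can then measure the mature band after proteinase K treatment, against a control without membrane potential.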